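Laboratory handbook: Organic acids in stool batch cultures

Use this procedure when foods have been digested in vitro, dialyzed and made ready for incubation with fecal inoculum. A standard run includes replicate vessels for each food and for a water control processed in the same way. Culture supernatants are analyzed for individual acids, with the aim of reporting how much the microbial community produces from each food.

The water control lacks any food acids that survive dialysis, so vessels may start unequal.

1. Sample every vessel immediately upon inoculation, because each food can bring a different load.
2. Centrifuge at once and freeze the supernatants, since continuing metabolism shifts the baseline.
3. Subtract each vessel's starting concentration from its final one, because an acid can decline yet finish above the control.
4. Subtract the control's change to remove background fermentation, leaving the food's net effect.
5. Check baselines against uninoculated digest, allowing for dilution, medium and inoculum, because evidence on carryover remains scant.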